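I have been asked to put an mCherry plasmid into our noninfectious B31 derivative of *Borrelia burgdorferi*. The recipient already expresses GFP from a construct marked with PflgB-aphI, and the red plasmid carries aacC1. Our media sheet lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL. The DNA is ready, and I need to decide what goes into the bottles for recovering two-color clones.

I can't simply combine those doses. PflgB-aphI can make cells about four times more tolerant of gentamicin, moving the minimum inhibitory concentration from around 20 to 80 µg/mL. At 40, my green recipient could grow without taking up anything.

I'll leave kanamycin at 200 and use at least 80 µg/mL gentamicin. Because that threshold may vary between backgrounds, I'll first run twofold dilutions against the GFP recipient itself. The dose I adopt must leave its wells red and free of motile cells while an aacC1 strain grows comfortably.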